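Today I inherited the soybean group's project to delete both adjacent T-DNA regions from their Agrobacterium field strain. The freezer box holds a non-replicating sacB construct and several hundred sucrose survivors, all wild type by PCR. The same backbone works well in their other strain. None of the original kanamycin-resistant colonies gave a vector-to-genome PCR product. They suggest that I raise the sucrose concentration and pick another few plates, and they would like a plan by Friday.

The absent junctions matter most to me. If nothing integrated, those survivors are simply the parent, and more sucrose will give me more parent. I will plate untransformed cells on kanamycin to test for native resistance, and on spectinomycin to see whether I can use it.

What I need is more opportunity for recombination, so I will move to a replicating pVS1 vector with no borders. My arms will be about 1 kb each and bracket both T-DNAs. Spectinomycin resistance and sfGFP will sit between them, bounded by FRT sites in the same orientation. Because a free plasmid also confers resistance, I will tag the backbone with eforRed, sacB and a second resistance gene.

I will select on 100 µg/mL spectinomycin for three days at 28°C, grow eight separate overnight cultures without drugs, and spread them on M9 containing spectinomycin and 10% sucrose. Many survivors may be red escapes. Only those remaining purely green after restreaking merit PCR across both arms, followed by Flp treatment, curing and genome sequencing.

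This approach has a thin track record, so my first plating will have to guide the schedule.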